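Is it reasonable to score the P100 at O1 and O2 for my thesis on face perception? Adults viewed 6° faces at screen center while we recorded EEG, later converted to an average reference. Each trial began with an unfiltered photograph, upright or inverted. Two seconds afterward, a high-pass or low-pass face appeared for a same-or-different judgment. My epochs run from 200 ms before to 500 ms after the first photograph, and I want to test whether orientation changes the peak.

Yes, keep O1 and O2. The reason to switch to PO7 and PO8 arises when you measure responses to small, central high-pass faces, which can be negative at O1, O2 and Oz around the P100. Your epochs contain only the unfiltered photograph and end well before any filtered image appears. Take the highest local maximum in one window covering both orientations' peaks, beginning with 60 to 140 ms. Findings on that reversal are mixed anyway, so let the ordinary look at each condition's waveform confirm your positive peaks.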